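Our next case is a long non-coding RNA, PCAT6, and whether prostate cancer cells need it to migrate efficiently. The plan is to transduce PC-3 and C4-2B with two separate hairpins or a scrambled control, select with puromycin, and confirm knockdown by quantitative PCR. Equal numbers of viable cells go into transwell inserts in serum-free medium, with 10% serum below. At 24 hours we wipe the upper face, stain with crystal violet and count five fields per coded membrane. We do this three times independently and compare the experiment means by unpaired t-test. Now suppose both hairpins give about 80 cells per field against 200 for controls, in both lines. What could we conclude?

The obvious reading is that these cells need PCAT6 to migrate efficiently, since knockdown cuts the count by 60%. Agreement between two hairpins makes an off-target effect unlikely, and coding the membranes guards against biased counting.

We might wonder whether the knockdown cells simply divide more slowly, leaving fewer to count. For that to explain 200 against 80, the controls would have to outgrow them 2.5-fold within the assay. These lines take roughly a day or more to double in full medium, so even complete arrest of the knockdown cells against freely growing controls would give at most about twofold. The real contribution should be much smaller, because we load equal numbers of viable cells, and they start in serum-free medium and spend part of the 24 hours attaching and crossing. Division could widen the gap somewhat, but it cannot reasonably account for it.

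With knockdown confirmed and the difference consistent across our three experiments, we conclude that PCAT6 is needed for efficient migration of both PC-3 and C4-2B towards serum.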